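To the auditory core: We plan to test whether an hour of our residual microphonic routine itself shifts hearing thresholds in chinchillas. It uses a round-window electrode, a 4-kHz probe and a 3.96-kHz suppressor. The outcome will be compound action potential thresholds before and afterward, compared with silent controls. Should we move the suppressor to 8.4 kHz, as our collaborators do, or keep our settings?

Your routine sums currents of differing phase, and strong local activity can vanish in a total, much as a whole-cell assay misses Rho signaling being blocked at just the bottom membrane. With tones this close, the selected hair cells largely cancel, putting the residual about 18 dB below the probe-alone response. Your collaborators' residual will be only about 8 dB down, though it describes the 8.4-kHz place.

For that cancellation to mislead you, however, your conclusion would have to rest on the residual. Yours rests on separately measured nerve thresholds. The two tones are simply the exposure under test, and the ear receives them however small the residual is. Keep your settings, run the routine for the hour, and compare threshold shifts as planned.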